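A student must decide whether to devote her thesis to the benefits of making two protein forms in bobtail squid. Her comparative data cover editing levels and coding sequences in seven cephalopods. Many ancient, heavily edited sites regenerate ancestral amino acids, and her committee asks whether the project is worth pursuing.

**Does regeneration undermine the project?** No. It reveals that G was formerly tolerated, which beneficial editing needs too.

**What should guide her decision?** She should count ancestral strong recoding sites without using bobtail data. At most, strong synonymous sites × weak recoding sites ÷ weak synonymous sites prefer A. Absent benefit, the remainder prefer G. Multiplying these classes by background nonsynonymous and synonymous A-to-G rates, respectively, and summing gives the minimum expected bobtail substitutions. A significant shortfall favours proceeding.

**Would that settle it?** No. Laboratories disagree, so she should separately vary the species included and how ancestral editing is called.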